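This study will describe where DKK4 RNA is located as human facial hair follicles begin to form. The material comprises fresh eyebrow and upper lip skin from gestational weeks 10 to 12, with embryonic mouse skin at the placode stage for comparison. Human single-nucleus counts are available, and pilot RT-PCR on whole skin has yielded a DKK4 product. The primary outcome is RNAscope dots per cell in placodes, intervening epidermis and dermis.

DKK4 is essentially undetectable in sections of uncultured human fetal skin, although it marks mouse placodes strongly and human placodes express other WNT targets. The pilot product may reflect only trace RNA. Staining for DKK4 alone would therefore probably yield a blank indistinguishable from assay failure, and the analysis is designed to separate the two.

Expression screen. We will tabulate raw counts and the fraction of placode nuclei expressing each candidate. Enrichment will equal average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis). Values above 1.5 will nominate additional markers for staining.

Native tissue. Only skin fixed without culture will contribute to the primary outcome, because even unstimulated culture induces some DKK4.

Placode selection. Regions will be outlined from EDAR, FGF20 or SHH signal on the same or adjacent sections before DKK4 is viewed. This establishes both placode identity and RNA preservation. DKK4 counts will be compared with a negative control probe.

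Probe validation. Paired human explants will spend about 20 hours on filters at 37°C in DMEM containing 5% fetal bovine serum. One will receive vehicle, and the other will receive 250 ng/mL WNT3A with 500 ng/mL RSPO2.

Presentation. All four groups will be displayed together, each stained with the probe for its species. We anticipate strong signal in mouse skin, none above background in native human skin, weak signal in vehicle explants and distinctly more in stimulated explants.

Decision rule. DKK4 will be reported as below detection only when stimulated explants stain and independently identified native placodes do not. Blank stimulated explants will suspend interpretation until the probe and stimulation have been checked.

Limits. Prior evidence is thin, so any reproducible native signal will be reported. A negative result will not exclude trace expression, transient expression or function, and will not be extended to adult skin or organoids.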